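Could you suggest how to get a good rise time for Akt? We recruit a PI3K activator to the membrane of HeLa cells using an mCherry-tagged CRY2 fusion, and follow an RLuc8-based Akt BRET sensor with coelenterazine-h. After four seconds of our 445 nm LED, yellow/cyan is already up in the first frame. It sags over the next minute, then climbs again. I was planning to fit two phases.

Hold off on fitting, because your LED may have produced the first phase. Light near 440 nm can suppress RLuc8/coelenterazine-h emission, affecting cyan more than yellow. The ratio rises as though Akt were active, then recovers within roughly two minutes. I would proceed this way.

1. Change the stimulus to one 100 ms flash of narrowband 490 nm light, initially about 55 µW/cm². This matters most, because CRY2 still responds there while the reporter should be spared.
2. Pick fields by mCherry, and adjust to the smallest dose that consistently gives membrane recruitment.
3. Add substrate to cells expressing only the sensor, and try both your old and new stimuli. A jump here cannot come from CRY2. The new flash should leave the ratio level, but check, as this effect has been characterized in few settings.
4. Plot cyan and yellow separately. A sudden cyan dip is a clue, although real sensor activation lowers cyan too, so trust step 3.
5. Fit the rise time from fresh recordings. In the old ones, discard frames within the control's recovery period.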